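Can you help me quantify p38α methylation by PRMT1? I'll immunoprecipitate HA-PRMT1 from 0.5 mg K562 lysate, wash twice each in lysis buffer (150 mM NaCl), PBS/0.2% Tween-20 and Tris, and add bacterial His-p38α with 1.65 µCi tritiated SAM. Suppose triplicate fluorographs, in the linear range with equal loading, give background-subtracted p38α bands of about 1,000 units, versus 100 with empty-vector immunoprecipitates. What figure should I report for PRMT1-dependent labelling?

The empty-vector immunoprecipitate is the right baseline. It has seen the same lysate, antibody, beads and washes, so its 100 units represent labelling that occurs without HA-PRMT1, including any from methyltransferases that stick to the beads. Subtracting film background doesn't remove that contribution, so it still needs to come off the 1,000 units. With equal loading and exposures in the linear range, the subtraction is valid and leaves 900 units.

The question worth considering is whether another methyltransferase travels with PRMT1 through these fairly mild washes, since the empty-vector control wouldn't capture that. To account for much of the signal, it would have to be retained in quantity and outperform the enzyme that you deliberately expressed and enriched. PRMT1 is an active methyltransferase on its own, and its likeliest enzymatic partner is endogenous PRMT1, with which it oligomerises. Even labelling by a recruited partner would depend on PRMT1 being in the precipitate, so this doesn't alter the quantity you are asking for.

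For the error estimate, subtract the matched control from each replicate and calculate the mean and standard deviation of the three differences. If the replicates were on different films, normalise within each film first. These are relative densitometry units, so they describe the amount of labelling without giving methyl groups per p38α molecule.

Report about 900 arbitrary units of PRMT1-dependent labelling, with your standard deviation. That is 90% of the total p38α signal, and the total is about tenfold the empty-vector control.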